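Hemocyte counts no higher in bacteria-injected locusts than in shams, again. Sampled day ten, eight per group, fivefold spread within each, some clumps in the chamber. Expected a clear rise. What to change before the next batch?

Sample much earlier. Hemocyte numbers often fall within hours of a bacterial injection as cells are drawn into nodules, then recover or overshoot over the next few days, so any rise could be over by day ten. Run a pilot at about 4, 24, 48 and 96 hours, with shams at each time and an uninjected baseline. Use separate locusts for each point, because bleeding itself changes counts.

Fix the clumping first, since it adds scatter and may selectively lower counts in challenged animals, whose cells are stickier. Pierce the membrane at the base of a hind leg, collect 5 to 10 µL without squeezing, and immediately dilute it tenfold in ice-cold anticoagulant. A standard recipe is 98 mM NaOH, 186 mM NaCl, 17 mM EDTA and 41 mM citric acid at pH 4.5. Pre-rinse the tip with it, mix gently and count promptly, scoring at least 200 cells across both sides of the chamber, blind to treatment. Try duplicate samples from a few spare animals. Disagreement beyond about 20% points to handling, while close duplicates mean the spread is mostly biological.

A fivefold range is not unusual, but with eight per group you can only expect to detect something near a doubling. Use about 20 to 25 per group at the best time point to detect a 50% rise, and analyse log counts. Match sex, days since moult, rearing density and feeding, since age and hydration affect blood volume and therefore cells per microlitre.

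In the pilot, also open a few animals at 24 hours and look for dark nodules along the dorsal vessel and fat body. Plenty of nodules with flat counts means the challenge worked and circulating numbers are simply a poor readout, so switch to nodule counts or plasma antibacterial activity. If both of those are flat too, check the inoculum and leakage at the wound, then try a tenfold higher dose.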